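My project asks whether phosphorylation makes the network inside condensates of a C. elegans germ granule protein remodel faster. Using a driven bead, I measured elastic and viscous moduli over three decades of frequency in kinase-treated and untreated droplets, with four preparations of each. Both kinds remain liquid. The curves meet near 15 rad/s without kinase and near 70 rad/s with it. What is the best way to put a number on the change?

Curves like yours arise because every relaxation process in the droplet adds its own contribution to the force on the bead. Often two matter, a quick one attributed to chain conformations and a slow one attributed to network remodeling. Their relative viscosities help set where the curves meet. Above a fast-to-slow ratio of about 0.25, the inverse crossing frequency sits nearer the quick time, so phosphorylation could move your crossing without speeding up remodeling at all.

Separate the contributions with a Burgers fit. Use one nonnegative parameter set for both G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with viscosities η₀ and η₁ and times τ₀ < τ₁. Weight by measurement error, try several initial values, and check with an information criterion that the second mode is justified.

Your answer is the treated-to-untreated ratio of τ₁, with an interval bootstrapped over preparations. Give τ₀ and η₀/η₁ as well. If either τ₁ is loosely determined, drive the bead at lower frequencies before claiming a change.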